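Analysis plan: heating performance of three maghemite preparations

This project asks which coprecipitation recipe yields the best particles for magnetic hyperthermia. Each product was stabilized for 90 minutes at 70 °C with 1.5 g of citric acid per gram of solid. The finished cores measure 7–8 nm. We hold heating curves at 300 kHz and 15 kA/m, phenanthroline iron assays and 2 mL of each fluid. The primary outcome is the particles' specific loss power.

Heating power will be divided by magnetic oxide mass. Warm citric acid can convert about half the iron into complexes and tiny fragments that are assayed but barely heat, so total iron could misrank the recipes.

For every fluid, we will measure a frozen aliquot's moment up to 5 T, subtract the water and holder background, and extrapolate the linear high-field region to zero field. This intercept, m₀, gives the concentration c = m₀/(σ × aliquot volume), taking σ ≈ 50 A·m²/kg for these cores. The assays will supply a cross-check through the magnetic fraction, 0.70c/(total iron concentration).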